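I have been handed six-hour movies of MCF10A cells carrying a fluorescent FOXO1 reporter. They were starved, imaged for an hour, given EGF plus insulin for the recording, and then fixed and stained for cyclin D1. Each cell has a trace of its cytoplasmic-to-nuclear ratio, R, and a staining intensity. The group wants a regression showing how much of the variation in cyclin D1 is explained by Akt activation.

Before fitting anything, I must keep the first hour after stimulation out of the Akt score. Peak height is tempting, but under these conditions the reporter takes about an hour to become Akt-specific. Other kinases probably contribute earlier, so my regression could credit Akt with their effects. Baseline subtraction cannot remove something the stimulus itself causes.

My predictor will be each cell's median R over 90-360 minutes minus its prestimulation median. I will cut any dividing cell's trace about 75 minutes before its mitotic drop.

To validate that window, I will request unstimulated wells and stimulated wells pretreated with vehicle, MK2206 or ipatasertib. I expect a brief rise even with effective drugs, followed by suppression. Each drug's median change from baseline, divided by the vehicle's, should stay near zero throughout my window. If it settles later, I will start later.

I also need to look for traces bunched at a ceiling, which could hide a relationship with cyclin D1. That would call for less growth factor or longer movies. Then I can fit the regression.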